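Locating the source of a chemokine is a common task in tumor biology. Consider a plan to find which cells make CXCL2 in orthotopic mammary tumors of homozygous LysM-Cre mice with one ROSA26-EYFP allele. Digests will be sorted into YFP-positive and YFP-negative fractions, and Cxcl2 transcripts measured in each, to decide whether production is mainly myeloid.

The negative fraction cannot be assumed to be nonmyeloid. In at least one mammary model, where mice also carry stabilized β-catenin, this reporter misses about four fifths of tumor neutrophils and half of tumor monocytes and macrophages. Lung neutrophils are better labeled, and alveolar macrophages almost completely so. A neutrophil transcript could therefore be wrongly credited to cancer cells or stroma.

Define the fractions with antibodies. Collect live CD11b+Ly6G+ cells, monocytes, macrophages, remaining leukocytes and CD45-negative cells, recording YFP separately. Measure Cxcl2 in each, and weigh expression per cell against the population's abundance.

Coverage is not the same in every laboratory, so measure it before giving YFP any role in the sort. Examine endpoint tumors from about three mice per genotype, with alveolar macrophages from identically handled lung as the positive control. A Cre-negative tumor-bearing mouse supplies the background for each population in each tissue.

For the CXCL2 question, replace the two-way sort with these five fractions and assign the source from them.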